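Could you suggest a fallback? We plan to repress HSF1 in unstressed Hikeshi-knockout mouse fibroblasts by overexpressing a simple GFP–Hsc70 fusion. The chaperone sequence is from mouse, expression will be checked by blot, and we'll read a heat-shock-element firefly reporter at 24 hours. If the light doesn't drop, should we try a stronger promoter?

A species mismatch is no concern, since your chaperone is from mouse. However, you are verifying synthesis of a protein that also needs transport, and undelivered cargo looks inactive. One NADPH sensor expresses well yet fails to accumulate in mitochondria until its linker is shortened, for unknown reasons.

Your likely obstacle is easier to name. Hikeshi carries Hsc70 into the nucleus, where most HSF1 resides, so you could wrongly dismiss repression. In HeLa knockouts, overexpression doesn't overcome this and actually increases luminescence, perhaps because cytoplasmic Hsc70 preserves luciferase. I'd suspect the same in fibroblasts, but it needs checking.

Keep the promoter and add a classical nuclear localisation signal. Titrate this version against untargeted and export-tagged ones, and image all three. At each dose, normalise to the same firefly enzyme expressed constitutively in parallel wells. If import is the obstacle, only the nuclear version should lower both light and endogenous Dnajb1 and Hsph1 transcripts.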